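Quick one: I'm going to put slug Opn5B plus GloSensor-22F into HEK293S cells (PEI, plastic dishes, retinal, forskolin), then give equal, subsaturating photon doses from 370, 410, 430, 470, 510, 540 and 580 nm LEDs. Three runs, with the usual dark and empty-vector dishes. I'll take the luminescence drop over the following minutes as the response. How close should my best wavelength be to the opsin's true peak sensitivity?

The 370 nm point catches my eye, because several Opn5 pigments peak in the near ultraviolet, which is also where plastic can phosphoresce and cells can respond to light without an added opsin. To move your peak, though, either effect would have to rival the opsin response over the minutes you measure. Afterglow adds counts, whereas you are scoring a drop, and it generally fades within seconds to tens of seconds. A brief, subsaturating near-UV pulse is also unlikely to disturb cAMP much in the host cells. Your empty-vector dishes share the plastic, retinal and reporter, so giving them the same flashes will reveal either effect and let you subtract it. I wouldn't change the design for this.

Your best LED should therefore be the one nearest the true peak, or its neighbour if the peak falls about midway. With gaps of 20 to 40 nm, that means within roughly 20 nm. Equal photon doses below saturation preserve the ranking of wavelengths even if the cAMP response isn't strictly linear. If 370 or 580 nm wins, you haven't bracketed the peak, and it could lie beyond that end of your range.

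Normalize each dish to its pre-flash signal, correct for drift with the dark dishes, and average the three runs. If 470 nm wins with lower responses on both sides, for example, report peak sensitivity as near 470 nm, probably between 450 and 490 nm.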